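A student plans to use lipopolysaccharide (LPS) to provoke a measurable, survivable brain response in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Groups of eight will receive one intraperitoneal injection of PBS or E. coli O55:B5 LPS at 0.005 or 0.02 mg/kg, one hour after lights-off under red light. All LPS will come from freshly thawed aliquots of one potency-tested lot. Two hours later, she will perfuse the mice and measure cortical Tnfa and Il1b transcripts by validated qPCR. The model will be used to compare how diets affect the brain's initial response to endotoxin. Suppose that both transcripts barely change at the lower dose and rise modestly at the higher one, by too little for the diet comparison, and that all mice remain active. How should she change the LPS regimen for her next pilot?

A 25 gram mouse given 0.02 mg/kg receives only half a microgram of LPS. Mice are relatively insensitive to endotoxin, and lethal doses are generally hundreds of times higher. Little response at the lower dose, a modest one at the higher dose and continued activity are what we would expect near the bottom of a dose-response curve.

Could something else have weakened the signal? Fresh aliquots of a tested lot make inactive material unlikely, and a single injection excludes tolerance from earlier dosing. LPS can stick to plastic, especially in dilute solutions, but that would simply be another form of underdosing. Perfusion removes circulating leukocytes and their transcripts, which is appropriate when the question concerns the brain. Time of day can affect inflammation, and red light is not wholly invisible to mice, but all groups share those conditions, so neither explains away the dependence on dose.

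Sampling later is tempting, yet two hours suits the question. LPS and circulating cytokines quickly stimulate the brain's vessels and nearby immune cells, and Tnfa and Il1b are early transcripts. Waiting longer would mix induction with resolution. Repeated injections would also change the question, because each exposure alters the response to the next.

We should also consider what more LPS will do to the rest of the animal. It suppresses feeding, which matters in a diet study, particularly early in the night, but two hours allows only a small difference in intake. At several mg/kg, hypothermia, poor circulation and barrier leakage become greater risks, and a near-maximal transcript response could hide a dietary effect. There is ample room between those doses and hers, so we can be quite confident that a useful dose exists, though we cannot yet name it.

She should therefore raise the single dose, testing PBS against 0.1, 0.3 and 1 mg/kg while keeping the lot, route, injection time and two-hour collection unchanged. Some lethargy is expected, so she should monitor the mice against preset humane endpoints. She should then adopt the lowest dose that raises both transcripts enough for the diet comparison while leaving room for a further increase.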